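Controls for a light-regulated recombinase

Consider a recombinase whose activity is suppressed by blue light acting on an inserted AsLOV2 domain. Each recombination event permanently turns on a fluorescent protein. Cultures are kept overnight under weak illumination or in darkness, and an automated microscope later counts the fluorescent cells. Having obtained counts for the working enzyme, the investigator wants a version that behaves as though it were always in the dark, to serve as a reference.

The readout sums enzyme activity over the whole night, so even weak light sensitivity in the reference can become a large difference in counts. The customary substitution, C450V, prevents adduct formation but may leave signaling partly intact. Where the parent responds more than a hundredfold, about twentyfold can remain. The same is true of the nominally lit variant I532E/A536E.

The better starting point is Q513L, numbered as in full-length phototropin, which interferes with transmission from the flavin to the Jα helix. It is examined beside the parent and the insertion-free recombinase, each lit and unlit on the actual experimental schedule. Plain cells define the background, and the response is (dark − background)/(light − background), measured before the counts saturate. A valid reference gives approximately one while recombining about as well as the parent does in darkness. The second condition matters because an inactive enzyme also ignores light. A response in the mutant alongside none in the insertion-free enzyme points to residual switching.

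Findings vary among laboratories and derive from few constructs, so readers should perform this validation on their own fusion.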